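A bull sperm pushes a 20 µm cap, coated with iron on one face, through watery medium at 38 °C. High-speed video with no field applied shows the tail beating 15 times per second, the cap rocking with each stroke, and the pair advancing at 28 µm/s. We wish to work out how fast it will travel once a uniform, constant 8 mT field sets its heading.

Scale the distance per beat, d, by about 1.6. Each beat advances the cell by d, so v = fd, where f is frequency. Drag and waveform together determine d. With the waveform fixed, suppressing rocking adds only a few percent. However, a flagellum's response to constraint can rival drag: at 5–10 mT, d grows while f stays put, probably because restraining the head alters the waveform. Hence v ≈ 15 × 1.6 × (28/15) ≈ 45 µm/s. The multiplier is empirical and tentative, so verify it by toggling the field on one swimmer.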